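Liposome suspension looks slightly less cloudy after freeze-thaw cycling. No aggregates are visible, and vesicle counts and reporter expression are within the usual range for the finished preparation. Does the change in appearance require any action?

No action is needed. A slight drop in cloudiness is common after freeze-thaw cycling, which breaks up large multilamellar vesicles and leaves ones with fewer layers that scatter less light. With normal counts, normal reporter expression and no visible aggregates, you can use the preparation as planned and keep the same protocol.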